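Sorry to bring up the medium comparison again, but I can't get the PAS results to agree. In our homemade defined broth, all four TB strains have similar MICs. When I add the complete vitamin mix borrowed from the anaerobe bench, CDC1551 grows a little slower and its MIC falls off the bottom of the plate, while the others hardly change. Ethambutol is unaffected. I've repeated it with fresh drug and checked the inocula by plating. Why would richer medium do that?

My best bet is the vitamin B12 in that mix. M. tuberculosis has two methionine synthases, MetE and the B12-dependent MetH, and B12 represses metE through a riboswitch. Most strains simply switch to MetH, but CDC1551 has a deletion that truncates it. With B12 present, it struggles to make methionine and recycle methylfolate, which would explain both the slower growth and the PAS hypersensitivity while ethambutol is unaffected. The effect is better established for sulfonamides than for PAS, so confirm it directly.

Check the recipe, then test CDC1551 and one unaffected strain in base broth, with the full mix, with B12 alone at the matching concentration, and, if you can make it, with the mix minus B12. Extend PAS at least six twofold dilutions lower and give each strain its own growth control in each medium, reading the MIC only if that control grows. B12 alone should reproduce the shift, and omitting it should restore the MIC.

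Methionine at about 50 µg/mL should improve growth, but it antagonizes PAS anyway, so complementation with intact metH is the cleaner proof. If B12 alone does nothing, drop out the other vitamins in groups.

For the medium comparison, leave B12 out or report it as a separate condition. Keep both conditions if the MICs will guide macrophage work, since intracellular bacteria appear to get B12 from the host. Also look for PABA in the recipe, since anaerobe mixes often contain it and it can push PAS MICs up.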